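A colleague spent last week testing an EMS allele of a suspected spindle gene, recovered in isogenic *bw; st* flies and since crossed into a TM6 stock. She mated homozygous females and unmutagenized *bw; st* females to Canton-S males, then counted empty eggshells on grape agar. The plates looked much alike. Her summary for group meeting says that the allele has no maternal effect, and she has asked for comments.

The conclusion is premature. Mothers from *bw; st* can lose about half their eggs, apparently before the first mitosis ends, so matching plates may conceal different failures. Evidence for this is narrow, so she should check by repeating with both parental females and mutant/TM6 sisters. She should DAPI-stain embryos fixed about 50 and 90 minutes after laying, then compare mitotic cycles with and without the parent's arrest stage, excluding it from every genotype. If exclusion reconciles the controls while mutants lag behind both, a maternal effect is supported.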